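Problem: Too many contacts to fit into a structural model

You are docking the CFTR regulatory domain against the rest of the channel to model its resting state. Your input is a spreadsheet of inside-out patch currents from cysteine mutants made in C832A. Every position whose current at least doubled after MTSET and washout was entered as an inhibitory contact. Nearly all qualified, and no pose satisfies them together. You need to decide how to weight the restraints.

Rebuild the contact list before adjusting weights. MTSET lifts C832A's own current two- to threefold, with or without PKA, so your threshold admits irrelevant positions despite washout. Expect responsive sites nearer ten- to twentyfold before PKA.

Calculate F = I(after MTSET)/I(ATP alone) from leak-subtracted, pre-PKA currents. Keep as candidates only positions significantly above identically treated C832A. Measure that reference yourself, since findings vary between laboratories. Do not settle borderline cases with MTSES, which irreversibly removes much of the parent's current at 50 µM. Then rerun the docking.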